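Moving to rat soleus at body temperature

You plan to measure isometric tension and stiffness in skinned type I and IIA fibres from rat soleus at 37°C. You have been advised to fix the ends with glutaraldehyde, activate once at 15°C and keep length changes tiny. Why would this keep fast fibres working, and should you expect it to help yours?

**Explanation.** Under this protocol, type I and IIA fibres from healthy older human vastus lateralis endure about three minutes of maximal isometric activation at 37°C, with around 95% usable. Under others, warm IIA fibres can deteriorate. Firm ends and small movements may work by reducing mechanical damage, though short heat exposure, solution composition or operator skill could matter more. The cool activation is supported by bench experience.

**Action.** Transfer the procedure intact, including its solutions, to keep whichever feature helps. Clip at fixed points 1–2 mm apart, activate at 15°C, relax and reset length. Warm over 1–2 minutes, re-zero force and reactivate. Limit oscillation to 0.05% of fibre length and four 40-second sweeps.

**Decision.** Rat muscle is a different preparation, so begin with a pilot containing about 20 IIA fibres. Fail those with poor fits or more than 10% tension loss, and type every fibre, including failures, by SDS-PAGE. Tolerance like that of human fibres would give about one IIA failure. Above two, review preparation, then try oversampling, shorter activation or cooling. Otherwise, run the soleus series at 37°C.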